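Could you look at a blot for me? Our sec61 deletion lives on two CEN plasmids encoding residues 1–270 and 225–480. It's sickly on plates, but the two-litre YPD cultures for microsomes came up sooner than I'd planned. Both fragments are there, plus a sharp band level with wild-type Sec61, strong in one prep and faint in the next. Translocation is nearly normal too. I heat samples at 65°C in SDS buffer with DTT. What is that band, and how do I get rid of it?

It's almost certainly full-length Sec61. Your plasmids share about 140 bp (residues 225–270), so recombination can rebuild the gene. YPD selects only for working Sec61, so those cells can drop a plasmid and outgrow the rest, even overnight. That explains the fast cultures, variable band and good translocation. An SDS-resistant complex or leftover wild-type plasmid is much less likely.

1. Confirm by PCR on culture DNA with primers on either side of the overlap, using the two mixed plasmids as a control for PCR artefacts.
2. Remake the strain and use synthetic medium selecting for both plasmids at every stage, including the two litres and your full-length control. Start from small colonies, minimise generations and discard unexpectedly fast cultures.
3. If the band returns, recode the overlap in one plasmid with synonymous codons, or remove it if the fragments tolerate that. Use different promoters and terminators too.

Blot each new prep, as some recombinants could keep both markers, and discard any with the band. Set aside the existing translocation data, since intact Sec61 could account for the activity.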